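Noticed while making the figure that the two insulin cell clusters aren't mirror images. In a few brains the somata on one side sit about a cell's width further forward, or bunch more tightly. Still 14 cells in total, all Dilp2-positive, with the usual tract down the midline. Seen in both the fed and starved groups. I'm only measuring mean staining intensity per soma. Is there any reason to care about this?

No, that sounds like normal variation. The insulin-producing cells sit loosely in the pars intercerebralis, and their somata don't have fixed, mirror-image positions. Dissection and the coverslip can also nudge them by a cell's width. You have the expected 14 cells, the right marker and the usual tract, and the asymmetry appears in both groups, so there's no reason to exclude those brains.

Position only matters here if it affects how you measure intensity, and the usual good habits cover that:

1. Outline each soma in the slice through its middle. Tightly bunched cells overlap in a projection, so one outline can pick up a neighbor's signal. Treat the nucleus the same way every time, since Dilp2 is cytoplasmic and including the nucleus lowers the mean.

2. Mount all the brains the same way up, with a spacer. Deeper cells look slightly dimmer, although one cell's width should make little difference in a cleared brain.

3. Keep acquisition settings identical and subtract background from a nearby unstained area. Set the gain on your brightest samples, probably the starved ones because they retain Dilp2, so that saturation doesn't shrink the difference.

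4. Average the somata to get one value per brain, and use brains as your n. This also smooths out small differences between sides. If two cells can't be separated, skip them by the same rule in both groups, ideally with the filenames blinded.

If you've already measured this way, there's nothing to redo. If you used projections, remeasure a few of the bunched brains from single slices, along with a few well-spread ones, and check that they rank similarly.

For the figure, choose a brain whose intensity is near its group's median, even if it's a little lopsided, and display the fed and starved panels with the same brightness range. The asymmetry doesn't need a mention in the legend, as anyone who works on these cells will be used to it.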